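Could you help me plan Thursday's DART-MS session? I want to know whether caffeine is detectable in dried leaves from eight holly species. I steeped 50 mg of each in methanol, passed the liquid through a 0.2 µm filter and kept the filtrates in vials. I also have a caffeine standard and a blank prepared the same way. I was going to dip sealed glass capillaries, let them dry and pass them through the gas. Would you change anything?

Your capillary plan is suitable. Leaf work needs extra care when the tissue itself enters the hot gas, because it can scorch and send fragments into the inlet, as loose powder does. That is when a folded filter-paper cone is useful. Your samples are filtered extracts, so there are no leaf solids to retain, and paper could cost signal for no benefit.

1. Calibrate the instrument and select positive mode with your usual helium settings.
2. Use the standard to find a temperature and position that give a clear protonated caffeine peak near m/z 195.088.
3. Dip a fresh capillary to the same depth each time, and let the solvent evaporate fully.
4. Run a clean capillary and your preparation blank, followed by each extract in triplicate.
5. Repeat the blank after the standard and any strong extract. If caffeine lingers, wait for the background to recover and dilute that solution.

Report a presumptive detection where the peak appears repeatedly and clearly above the blank. If you later need concentrations or firmer identification, take the same extracts to LC-MS/MS.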